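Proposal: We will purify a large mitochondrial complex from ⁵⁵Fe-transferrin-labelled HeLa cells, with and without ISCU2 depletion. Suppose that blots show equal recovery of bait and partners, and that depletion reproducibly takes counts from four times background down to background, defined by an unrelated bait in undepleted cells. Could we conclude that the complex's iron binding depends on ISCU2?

Review: Poor recovery would be most readers' concern, but equal blots exclude it. The knockdown also affects label supply, and treatments that alter signal generation can mislead. Microbial colonization, for example, can brighten a pump-reporting dye in gut organoids, possibly through faster dye activation.

ISCU2-depleted cells accumulate mitochondrial iron, which can raise counts despite a real cluster, probably as aggregates. Laboratories disagree about this, so flat or rising counts would need checking, with specificity tested by depleting the ligating subunits.

That artefact can only add counts, however, and yours would have fallen to ordinary background. Even if overload occurred, it could not explain the loss. Proceed, and report that outcome as ISCU2-dependent iron binding.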